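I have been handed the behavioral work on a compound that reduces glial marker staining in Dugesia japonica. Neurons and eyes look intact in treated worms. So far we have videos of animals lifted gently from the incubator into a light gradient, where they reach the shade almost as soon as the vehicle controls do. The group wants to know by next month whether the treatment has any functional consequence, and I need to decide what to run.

Above all, I need to test these worms both before and immediately after about 20 minutes of continuous shaking under direct light. Planarians short of glia can navigate almost normally when rested, yet arrive late or never after stimulation that controls tolerate. More videos of rested animals could miss that, and I cannot count on a tap of the dish to impose the same load.

This species needs its own settings, so I will pilot on spare vehicle controls and ease off if their phototaxis suffers. Then I will proceed as follows.

1. I will record five baseline minutes for both groups, starting mid-gradient with room light excluded.
2. I will shake them in matched dishes and volumes of planarian water, starting from 50 to 100 rpm on an orbital shaker for 20 minutes, with an LED lamp 25 to 30 centimeters away. The water must not warm.
3. I will retest at once, without dark acclimation, because recovery time is unknown. Staggered batches will keep transfers short and equal.
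4. I will score position every minute, with darker positions scoring higher, and retain worms that never arrive.

Each group's mean gets a one-sample t-test against the midpoint at each minute except zero, with Bonferroni correction. My main comparison is (treated after − treated before) − (vehicle after − vehicle before), allowing for repeated measurements and batches. A negative value indicates a deficit brought out by stimulation.

I should also retest some unshaken worms for repetition effects, examine speed and heading to separate sluggishness from disorientation, and confirm glial loss afterward.

The evidence for this approach is thin and comes from gene knockdowns. The idea that glia clear what builds up during activity remains an untested explanation here. Partial depletion may give a small effect, and our compound could act on other tissues, so even a clear deficit will not prove that glia are responsible.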